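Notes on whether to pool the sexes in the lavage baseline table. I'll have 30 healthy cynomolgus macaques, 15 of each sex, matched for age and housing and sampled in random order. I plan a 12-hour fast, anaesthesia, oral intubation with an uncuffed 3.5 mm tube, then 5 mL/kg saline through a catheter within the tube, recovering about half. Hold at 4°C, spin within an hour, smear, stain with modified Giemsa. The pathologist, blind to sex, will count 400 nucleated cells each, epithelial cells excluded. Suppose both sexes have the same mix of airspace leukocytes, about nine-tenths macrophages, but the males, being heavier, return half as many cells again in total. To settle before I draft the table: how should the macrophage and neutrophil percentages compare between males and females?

A differential count measures proportions, so the question is whether anything about being larger changes the mix of cells that reaches the slide. If males return 1.5 times as many cells of every type, that factor cancels between numerator and denominator. Counting 400 cells per animal also gives the same precision whatever the total yield.

One possible exception is sampling depth. Airway washes tend to contain more neutrophils than alveolar washes, so a relatively smaller lavage in heavier animals could raise their neutrophil share. However, the volume is scaled to body weight and about half is recovered, so both sexes should be sampled similarly. A shift of several percentage points would require a substantial difference in the airway contribution, which nothing here suggests.

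The uncuffed tube could also fit more loosely in males and admit oral material. The catheter passes inside the tube, though, and squamous cells are excluded from the count. Oral neutrophils would matter only with appreciable contamination concentrated in one sex, which is unlikely in healthy, fasted animals and would be evident from squames and bacteria on the smears.

The macrophage and neutrophil percentages should therefore be essentially the same in males and females, with macrophages near 90% and neutrophils at the same low level. Counting error for macrophages is roughly 1.5 percentage points per animal, with biological scatter on top. The percentages can be pooled across all 30 animals, while total and absolute cell yields, about 50% higher in males, should be reported by sex.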